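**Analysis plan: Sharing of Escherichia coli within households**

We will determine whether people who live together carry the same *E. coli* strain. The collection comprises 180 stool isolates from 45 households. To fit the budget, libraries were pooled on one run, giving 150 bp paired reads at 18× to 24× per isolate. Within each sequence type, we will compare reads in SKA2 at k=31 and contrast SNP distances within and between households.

Before counting shared strains, we will fit k-mer count histograms with `ska cov`, making sure to include the 18× libraries. We will inspect each fit and use the trough separating errors from real sequence to set `--min-count` in `ska build`. We anticipate a value of 3.

The default of 5 is unsuitable because a site must pass in both isolates, and at our coverage most real differences could be filtered away. This would exaggerate household sharing. Distances will be reported with depth and threshold, allowing for about 10% of SNPs still being missed.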